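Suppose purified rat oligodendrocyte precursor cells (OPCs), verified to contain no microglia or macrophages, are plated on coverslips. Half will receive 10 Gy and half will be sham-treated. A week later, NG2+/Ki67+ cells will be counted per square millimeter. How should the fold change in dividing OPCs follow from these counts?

Each count N is the sum of dividing OPCs, P, and dividing NG2-labeled microglia or macrophages, M. Writing c = M/N gives P = N(1 − c). In adult rat brain, dividing microglia can label for NG2 while staying branched, so c needs measuring with Iba1 in treated and sham tissue.

These cultures contain neither microglia nor macrophages. Thus M and c are zero in both groups, and P = N. An Iba1 channel would remove nothing. Count the double-positive cells as planned and report N_irradiated/N_sham.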